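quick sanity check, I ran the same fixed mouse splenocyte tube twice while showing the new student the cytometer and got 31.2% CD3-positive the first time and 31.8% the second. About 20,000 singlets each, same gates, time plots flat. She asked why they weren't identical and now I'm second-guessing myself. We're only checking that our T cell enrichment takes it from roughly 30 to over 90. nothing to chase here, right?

Right, nothing to chase. Each run counts a different random sample of cells from the tube, so the percentages will rarely match exactly. With 20,000 singlets at about 31% positive, counting alone gives a standard deviation of roughly 0.3 percentage points per run, and two runs can differ by up to about 0.9 points by chance. Your 0.6 is comfortably within that, and has no bearing on seeing a jump from 30 to over 90.

For your student, it's like tossing a coin 100 times and getting 48 heads, then 53 on the next go. Counting four times as many cells would halve the scatter, but 20,000 is plenty here, so go ahead with the enrichment.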